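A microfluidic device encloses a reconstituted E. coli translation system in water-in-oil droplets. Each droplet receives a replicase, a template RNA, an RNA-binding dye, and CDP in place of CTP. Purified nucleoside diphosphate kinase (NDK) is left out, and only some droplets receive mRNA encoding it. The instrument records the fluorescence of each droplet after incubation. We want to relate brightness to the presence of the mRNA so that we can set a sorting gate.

Brightness reflects replication, which requires CTP. While enzyme is limiting, the rate of CTP formation is roughly k(E + B), where k is the rate per unit enzyme, E is translated NDK and B is host NDK carried in.

Droplets with and without mRNA therefore differ in rate by a factor of 1 + E/B. If B greatly exceeds E, no gate separates them well.

Now B = Σcᵢfᵢ, where cᵢ is each component's concentration and fᵢ its molar fraction of NDK. Just 1 µM at 0.1% contributes 1 nM, so omitting purified NDK cannot guarantee a small B.

Each term shrinks through either c or f. For trigger factor, f can remain high despite stringent repurification. Since this chaperone is dispensable, set its c to zero.

Essential components require a lower f. Give tagged proteins two stringent affinity passes, and wash ribosomes twice with 0.33 M KCl and 1% Triton X-100 before returning them to low salt.

Cleaning can also lower E, and these washes are not proven best. Confirm that droplet batches with and without mRNA separate before fixing the gate.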